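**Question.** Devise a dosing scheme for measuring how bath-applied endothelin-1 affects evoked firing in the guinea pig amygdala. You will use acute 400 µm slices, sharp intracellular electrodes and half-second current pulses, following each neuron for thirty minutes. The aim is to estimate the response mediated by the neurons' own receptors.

**Model answer.** The drug reaches far more than the cell being measured, and overtaxing a preparation can erase its output regardless of the pathway under test. Thus newly dissected plant embryos may die, for unexplained reasons, on a hormone synthesis blocker, exaggerating how much their development requires that hormone.

Here the bystanders are blood vessels. In mouse amygdala slices, endothelin-1 at 1 nM or above constricts them, recordings become unsteady, probably from tissue movement, and firing ends. Guinea pig slices may do likewise, so silencing would not prove neuronal signaling.

I would test 50, 100 and 200 pM in separate slices while imaging a large vessel, and select the highest dose that leaves its diameter unchanged and the impalement stable for thirty minutes. Mouse tissue points to roughly 200 pM, with firing diminished but preserved.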